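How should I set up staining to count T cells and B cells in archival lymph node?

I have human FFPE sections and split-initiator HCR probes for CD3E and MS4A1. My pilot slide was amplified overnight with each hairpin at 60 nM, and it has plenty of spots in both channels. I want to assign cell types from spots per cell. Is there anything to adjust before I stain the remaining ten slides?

Spots in an overnight HCR image can come from the amplification reagents as well as from RNA. At 60 nM, spare hairpins probably adhere to tissue or polymerize untriggered, which can make a B cell appear CD3E-positive. A shorter incubation also weakens real spots, and FFPE autofluorescence leaves you little brightness to spare.

Try 6 nM per hairpin, still for 12 to 16 hours. For ten slides at 100 µL each, add 2 µL of each of your four 3 µM hairpins, separately heated and cooled, to 992 µL of amplification buffer.

Check this before committing the batch, because the benefit was reported by a single lab and its size is unknown. Stain neighboring sections at 6, 20 and 60 nM, pairing each with a no-probe slide. Add a slide without hairpins to see what is simply autofluorescence. Take the lowest concentration that retains detection of follicular B cells and paracortical T cells, and confirm that double positives are rare. Use the counts to assign cell types, since this condition is unvalidated for absolute transcript numbers.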